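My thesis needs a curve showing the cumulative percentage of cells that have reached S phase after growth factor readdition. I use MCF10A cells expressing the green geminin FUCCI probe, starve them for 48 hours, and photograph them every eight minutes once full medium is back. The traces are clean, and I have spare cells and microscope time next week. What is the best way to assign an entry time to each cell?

Spend next week's session measuring the gap between the green signal and DNA synthesis. The probe begins accumulating when APC/C-Cdh1 turns off. That is a good stand-in for entry in cycling cells, but freshly released MCF10A cells need around another hour before EdU shows up. A curve built on the probe alone would lie too far to the left.

Image a released well beside a cycling well, and locate each onset by fitting a baseline joined to a rising line. Use that same fit on your existing traces. When plenty of cells are turning green, add EdU for 10–15 minutes and fix without a chase.

For each well, graph median EdU against time from onset to fixation, using 20–30 minute bins with over 50 cells apiece. The offset is where the median leaves the background of probe-negative G1 cells for good. Expect approximately zero in the cycling well.

Build your curve from onset + released offset − readdition time. This corrects the population, while single cells will vary. If you cannot calibrate, add one hour and declare it provisional, since little evidence backs that value.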